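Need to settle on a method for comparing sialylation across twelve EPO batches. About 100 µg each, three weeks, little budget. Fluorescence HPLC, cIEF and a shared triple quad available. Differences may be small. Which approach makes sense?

I'd use cIEF, provided the batches are purified protein. EPO's charge isoforms largely reflect sialic acid count, and minimal preparation helps you see small shifts.

Desalt about 30 µg per batch. Start around 0.3 to 0.5 mg/mL with 4 to 6 M urea and ampholytes weighted toward pH 3 to 6. Compare isoform percentages and the area-weighted mean isoform number.

Spend week one optimizing on spare EPO and running six independent preparations to establish the smallest difference you can trust. In week two, run the batches in randomized triplicate, bracketed by one reference. Keep week three for confirmation, since deamidation and sulfation also shift charge.

The other options suit narrower purposes:

- DMB labeling with fluorescence HPLC is the best cheap confirmation, giving total Neu5Ac and Neu5Gc. Hydrolyze about 5 µg per replicate in 2 M acetic acid at 80 °C for two hours. Protein concentration errors can mask small differences.
- Released N-glycans labeled with 2-AB are the fallback if cIEF won't reproduce. Anion exchange separates them by charge, but you miss the O-glycan.
- The triple quad is worthwhile only for site-specific answers, as development could consume your three weeks.

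Check the formulation before starting, because albumin or polysorbate may need removing, and keep half of each batch frozen for repeats.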